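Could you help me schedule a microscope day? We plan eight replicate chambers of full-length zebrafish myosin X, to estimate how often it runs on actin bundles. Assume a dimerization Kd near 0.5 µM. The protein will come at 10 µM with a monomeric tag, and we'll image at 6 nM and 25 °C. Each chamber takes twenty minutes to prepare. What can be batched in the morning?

Your timetable includes a steep drop in the concentration of a reversible complex. Such a drop starts a clock, as the population drifts from its old composition towards a new one. Samples taken at different points in that drift aren't replicates.

Your protein would be heading from roughly 85% paired to 2%. A single morning dilution could give dwindling counts, or almost none, and you might decide that the native motor cannot walk unaided.

The well-studied form of full-length myosin X does walk when freshly diluted, without cargo or forced pairing, despite its weak Kd and autoinhibition. Dimers probably survive from the stock, for an unmeasured time. For the fish protein, treat this as a suspicion to test.

Batch the buffers and bundles, but leave the motor at 10 µM. Begin with a pilot comparing a fresh dilution with one left for, say, an hour, counting runs per actin length per minute in unbleached fields. Fewer runs after the wait would support carryover. If the fresh sample is usable, give each of the eight finished chambers its own dilution, load immediately, and record for a few minutes after the same short delay.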